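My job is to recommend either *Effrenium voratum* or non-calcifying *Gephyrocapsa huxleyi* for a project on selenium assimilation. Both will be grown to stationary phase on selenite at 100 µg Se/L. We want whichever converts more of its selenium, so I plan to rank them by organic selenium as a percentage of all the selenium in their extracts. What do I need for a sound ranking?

My denominator includes selenite, which changes with washing. Phosphate removes more of it than saline alone while largely sparing organic selenium, so apparent conversion rises without any extra metabolism. The lost selenite is likely external, but its location is unproven.

I will give half of each culture three centrifugal washes in cold isotonic saline with 25 mM phosphate, wash the rest without phosphate, and report both percentages. If the rankings agree, I will recommend the leader. Otherwise, I will call the percentages inconclusive and choose on organic selenium per cell.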